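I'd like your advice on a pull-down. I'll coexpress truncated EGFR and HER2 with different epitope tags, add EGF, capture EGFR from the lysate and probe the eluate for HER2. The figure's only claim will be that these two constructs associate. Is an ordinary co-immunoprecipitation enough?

Run a control lacking tagged EGFR beside your sample, with equal HER2 input and identical washes, to show that HER2 recovery depends on the bait. EGFR homodimers matter when someone assigns a mixed pool's bulk activity to EGFR/HER2. You are claiming only association, and a controlled pull-down shows that even with homodimers on the same beads. Blot the inputs and eluates for both tags. If HER2 is clearly enriched over the control, report that the constructs associate.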